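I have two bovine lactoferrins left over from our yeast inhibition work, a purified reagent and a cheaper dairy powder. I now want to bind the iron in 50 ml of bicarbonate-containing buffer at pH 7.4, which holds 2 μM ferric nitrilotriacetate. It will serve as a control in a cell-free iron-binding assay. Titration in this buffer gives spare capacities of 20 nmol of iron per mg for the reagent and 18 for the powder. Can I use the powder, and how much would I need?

The usual approach is to match products by spare iron-binding capacity, and its flaw is that it ignores antifungal fragments. When the outcome is yeast growth, fragment-rich powder can be an order of magnitude more potent than intact protein of equal capacity. Your assay contains no cells, however, and depends on the very property you titrated. Any binding by fragments is already counted, so go ahead and match by capacity.

1. Calculate the iron present. A volume of 50 ml at 2 μM contains 100 nmol.
2. Choose an excess of binding sites. A twofold excess is a reasonable starting point and requires 200 nmol.
3. Divide by the measured capacity. You need 200 / 18 = 11.1 mg of dairy powder, equivalent to 200 / 20 = 10 mg of reagent.
4. Dissolve it in the buffer, check that the pH remains 7.4, and allow the equilibration time used in your titration.
5. Read it alongside your normal buffer and protein-only blanks.

At that weight, the cheaper powder supplies the same binding capacity as the reagent.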